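Why might distant proteins appear as close family on an evolutionary tree? If they all change slowly, they keep ancestral features, and can be left clustered, probably because faster lineages pull together. Strong statistical support doesn't exclude this. Any measure that responds to an unintended trait can single out the cases sharing it.

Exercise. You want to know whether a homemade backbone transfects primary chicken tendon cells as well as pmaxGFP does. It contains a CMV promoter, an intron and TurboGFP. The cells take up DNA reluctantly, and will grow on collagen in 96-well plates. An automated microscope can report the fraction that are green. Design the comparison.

Solution. The instrument classifies cells by a cutoff, so signal strength affects membership of the green group, much as evolutionary rate may affect membership of a branch. Here the plasmids encode different proteins. If the kit's is brighter in these cells, more weak expressers will be counted, and the homemade backbone will be underrated. Evolutionary rates can only be diagnosed, whereas reporters can be exchanged.

In other cells, replacing pmaxGFP's reporter with its near relative TurboGFP reduces both brightness and percent positive, perhaps through loss of aggregation. Suspect the same here, and test it. Build the kit backbone with your exact reporter and start context. Transfect all three plasmids at equimolar doses on several days, fixing the exposure and setting the cutoff with a nonfluorescent plasmid. Comparing the two kit-backbone plasmids should expose any reporter effect. Judge your backbone against the TurboGFP version.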